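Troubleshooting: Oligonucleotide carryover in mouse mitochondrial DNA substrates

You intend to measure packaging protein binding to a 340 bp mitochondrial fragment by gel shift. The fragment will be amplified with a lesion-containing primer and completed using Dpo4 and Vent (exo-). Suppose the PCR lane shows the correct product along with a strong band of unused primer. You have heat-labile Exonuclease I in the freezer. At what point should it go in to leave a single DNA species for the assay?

Risk: Putting the enzyme straight into the completed bypass mix can generate primer dimers while primers and dNTPs remain. This is known from practical use of the Dpo4/Vent (exo-) procedure and has not been established by controlled comparison. Exonuclease I is specific for single strands and leaves duplex dimers intact.

Likely cause: Primers pair through short matches at 37 °C, and Dpo4 remains active enough to extend them.

Shortcuts to avoid: Extra exonuclease and omitting one polymerase are untested, so do not rely on either.

Remedy: Purify the PCR and run bypass for 1 h at 55 °C. Then load the reaction onto a silica column without delay. This takes away both enzymes and the dNTPs, so it works whichever polymerase is responsible. Transfer the DNA into a suitable exonuclease buffer with magnesium and digest for 4 min at 37 °C, using 0.5 µl of enzyme per 100 µl. Chill on ice while the block warms, inactivate for 1 min at 80 °C, and column-purify the mitochondrial fragment into 50 µl of 10 mM Tris-HCl, pH 8.0.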